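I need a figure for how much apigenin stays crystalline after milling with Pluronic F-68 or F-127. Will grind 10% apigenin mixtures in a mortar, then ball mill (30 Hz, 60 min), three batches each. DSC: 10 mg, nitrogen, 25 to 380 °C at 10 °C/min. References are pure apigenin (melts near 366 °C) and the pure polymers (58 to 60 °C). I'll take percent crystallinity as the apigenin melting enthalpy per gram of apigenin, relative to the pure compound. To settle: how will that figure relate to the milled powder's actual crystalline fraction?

Imagine that all three batches return nearly zero crystallinity, with clean reference peaks, and diffraction then shows plenty of crystalline apigenin. The step your references could not see is the heating of the two components together. Your calculation assumes that crystals present at room temperature survive until about 366 °C, but the Pluronic melts near 60 °C. The crystals then spend about half an hour in nine times their mass of increasingly hot liquid polymer.

To erase the peak entirely, that liquid need only dissolve about 0.11 g of apigenin per gram before the melting point is reached. Apigenin has a very stable lattice, but its phenolic groups hydrogen-bond well to polyethers, its solubility should climb steeply over those 300 degrees, and milled particles dissolve quickly. I would expect most or all of it to dissolve in either polymer. The associated heat would be spread over a broad range and be hard to separate from the baseline.

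There is also polymer decomposition, which under nitrogen becomes appreciable at roughly 350 to 400 °C. With 9 mg of polymer and only 1 mg of drug, even partial decomposition could distort any remaining peak. Your pure polymer scans would reveal that problem, but subtracting them would not restore crystals that had already dissolved.

Your figure will therefore underestimate the crystalline fraction, probably reading near zero even if most of the apigenin remains crystalline, and no simple factor will correct it. You can check this by scanning a gently blended, unmilled 10% mixture: if its peak also shrinks or vanishes, the scan itself is responsible. For the number you need, use room-temperature powder X-ray diffraction, calibrated with known amounts of crystalline apigenin in each polymer and an internal standard. Integrate apigenin reflections clear of the polymer peaks near 19° and 23° 2θ (copper radiation), using areas because milling broadens the peaks.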